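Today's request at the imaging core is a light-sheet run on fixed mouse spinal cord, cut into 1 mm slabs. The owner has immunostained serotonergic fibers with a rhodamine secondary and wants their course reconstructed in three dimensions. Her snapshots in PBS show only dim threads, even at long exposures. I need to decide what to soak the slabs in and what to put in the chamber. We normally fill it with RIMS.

Changing the illumination does not change what surrounds the dye. Rhodamine is a xanthene, and iohexol suppresses its fluorescence increasingly as concentration rises. Our RIMS is over three-quarters iohexol by weight per volume, a poor starting point for dim threads. Substituting another iodinated contrast agent would also cost signal.

I'll try OPTIClear, which holds iohexol to 32% w/v and reaches an index of 1.47-1.48 by adding 25% w/v 2,2'-thiodiethanol and 20% w/v N-methylglucamine, with HCl to pH 7-8. Once I have confirmed that our optics and chamber accept it, washed slabs get six hours of gentle rocking at 37 °C in at least three volumes. The chamber gets the same mixture.

I still expect some loss, and I don't know its size in cord. With one spare per medium, I'll divide the background-subtracted brightness of superficial fibers after immersion by that in PBS, keeping settings fixed. The brighter medium wins, provided fibers remain distinct at the slab's center. We'll scan promptly and store everything in PBS.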